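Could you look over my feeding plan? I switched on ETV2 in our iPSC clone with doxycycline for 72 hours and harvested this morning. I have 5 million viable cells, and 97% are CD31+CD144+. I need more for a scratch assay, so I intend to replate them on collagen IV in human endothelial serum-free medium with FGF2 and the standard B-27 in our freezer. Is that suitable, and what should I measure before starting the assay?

Your plan is suitable. Standard B-27 contains insulin, which causes trouble while ETV2 alone is converting pluripotent cells. That stage calls for a nearly confluent monolayer in plain DMEM/F12, because insulin lowers the share that becomes endothelial. Your induction is finished and 97% of the cells already carry both markers, so you can use the ordinary supplement.

Replate on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2, and record how many viable cells go into each vessel. Grow them for two days, checking for an even cobblestone appearance. Then detach a representative well with Accutase, count the viable cells and repeat the CD31 and CD144 stain.

Purity should stay high as numbers rise, but growth may vary between clones, so use your own count to decide how many scratch wells you can fill. Report this measurement separately from this morning's. The markers do not establish maturity or function, so include a familiar endothelial cell type as a reference in the assay.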